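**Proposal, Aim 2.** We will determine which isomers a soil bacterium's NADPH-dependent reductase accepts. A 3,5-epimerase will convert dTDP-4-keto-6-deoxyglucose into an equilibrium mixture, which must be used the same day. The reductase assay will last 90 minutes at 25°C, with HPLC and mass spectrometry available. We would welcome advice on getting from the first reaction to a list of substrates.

**Review**

This aim depends on one activity having ended before another is measured. Steps meant to end an activity often just diminish it, and the remainder matters when little is needed. Fly geneticists meet this with supposedly silent Wnt transgenes, which can kill injected animals without their activator, probably because a trickle of potent signalling protein is made.

Here the trickle would be epimerase. As the reductase consumed its substrate, the other isomers would replenish it, and the list would come out too long.

The obvious choice, ultrafiltration, can leave enough epimerase to do this, judging from reaction behaviour in one system. Whichever separation you choose, add fresh starting isomer to a portion afterwards and look for epimerisation over 90 minutes. Incubating the mixture alone tells you nothing, since it is already at equilibrium. If activity persists, change methods and retest, confirming that the sugars survive.

Then identify products from early samples onwards, and match them to NADPH use and substrate loss against a control without reductase. Also offer the starting isomer with no epimerase ever added. List only those isomers whose conversion cannot be explained by interconversion.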